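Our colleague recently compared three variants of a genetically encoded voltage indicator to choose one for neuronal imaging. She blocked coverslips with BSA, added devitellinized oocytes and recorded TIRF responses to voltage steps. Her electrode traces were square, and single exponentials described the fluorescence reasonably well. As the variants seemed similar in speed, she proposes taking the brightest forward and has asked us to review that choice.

Repeat the comparison on coverslips cushioned with high-molecular-weight polyethylenimine (PEI) before selecting a variant. The similar speeds may all reflect the charging of membrane lying close to the glass, which square electrode traces cannot exclude.

BSA makes glass less sticky, but the quantity that matters is the depth of saline under the cell. For a contact 200 µm in radius, expect charging on the order of 10 ms with a 5 nm gap, versus 1 ms with 50 nm. Although PEI is a polycation, it maintains a conducting gap shallow enough for TIRF.

She should soak freshly cleaned glass for 30 minutes in pH 7.4 saline containing about 8.6 mg/mL of 750 kDa PEI, wash extensively and mount the cells under saline. Underside recordings with di-8-ANEPPS, including a bare-glass control, will show whether charging is now severalfold faster than the quickest indicator. If not, she should tune the coating or lessen the contact area. PEI is not validated below a millisecond, so any ranking on that scale needs cut-open voltage-clamp fluorimetry.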